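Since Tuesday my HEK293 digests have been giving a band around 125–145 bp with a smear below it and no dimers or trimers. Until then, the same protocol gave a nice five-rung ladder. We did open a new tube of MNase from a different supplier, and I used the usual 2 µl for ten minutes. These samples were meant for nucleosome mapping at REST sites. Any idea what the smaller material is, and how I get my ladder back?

This looks like overdigestion, most likely because the new MNase is more active per microlitre. The 125 to 145 bp band is core particles trimmed at their ends, and the smear is mostly DNA cut within the nucleosome. Suppliers use different concentrations and unit definitions (roughly ten gel units equal one Kunitz unit), so 2 µl could be many times your old dose.

To get the ladder back, titrate the new tube:

- Split one nuclei prep into equal aliquots at your usual cell number, keeping the buffer, calcium, temperature and ten minutes unchanged.
- Add 2 µl of enzyme neat and at 1:3, 1:10, 1:30, 1:100 and 1:300, freshly diluted in buffer with about 0.1 mg/ml BSA. Include a no-enzyme control, and the old enzyme if any remains.
- Stagger the starts and stop each promptly with EDTA or EGTA in excess of the calcium, typically 10 to 20 mM.
- Treat with RNase A and proteinase K, purify, and run on 1.5 to 2% agarose.

Choose the dilution that matches your old ladder if you need to compare with earlier samples. Otherwise, aim for about 70 to 80% mononucleosomes near 150 bp, with dimers and a faint trimer visible.

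If dilution doesn't solve it, the controls should tell you why:

- If the no-enzyme DNA is degraded, suspect unhealthy cells or contaminated buffer, and replace both.
- If the old enzyme now overdigests too, check the cell count, nuclei recovery and stop solution.
- If only the new enzyme smears without ever giving a ladder, ask for a replacement or return to the old supplier.

I'd remake the samples digested since Tuesday. Overdigestion preferentially removes fragile and AT-rich nucleosomes, which could exaggerate depletion around REST sites, and size selection can't restore them. Once you have the right dose, aliquot the stock, record the lot, and check a little of each digest before making libraries.

If you return to a light native digest, bound REST sites may yield fragments of about 122 to 137 bp that pass for nucleosomes, so track those separately and profile flanking nucleosomes with about 162 to 188 bp. This varies between protocols, so check the limits by plotting fragment length against distance from the motif.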